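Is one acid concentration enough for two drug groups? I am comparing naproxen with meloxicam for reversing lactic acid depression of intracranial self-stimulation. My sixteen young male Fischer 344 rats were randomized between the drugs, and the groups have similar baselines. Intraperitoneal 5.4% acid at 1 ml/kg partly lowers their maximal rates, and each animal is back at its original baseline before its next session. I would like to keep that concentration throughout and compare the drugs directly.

Rushing to give each group its own concentration would confound drug with stimulus strength and could make the weaker analgesic look better. Keep your shared concentration.

Separate calibration matters when groups differ in acid sensitivity, as the sexes can even with identical baselines. Female Fischer 344 rats may lose as much maximal rate at 1.8% as males do at 5.4%. The higher concentration can almost silence females, without recovery two weeks on. With both sexes, you would match the behavioral effect and verify recovery in each. Evidence for that lasting harm is limited, and laboratories disagree about the sex difference, so check with an ascending pilot if you ever add females, avoiding 5.4% for them.

Your rats are all males of one strain and age, assigned at random. Nothing gives one group a systematically different sensitivity, and you already have partial, reversible depression.

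Go ahead and counterbalance drug and vehicle sessions. Subtract postinjection maximal rate from preinjection maximal rate, then compare how much each drug shrinks that loss relative to vehicle. Continue your usual baseline checks.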